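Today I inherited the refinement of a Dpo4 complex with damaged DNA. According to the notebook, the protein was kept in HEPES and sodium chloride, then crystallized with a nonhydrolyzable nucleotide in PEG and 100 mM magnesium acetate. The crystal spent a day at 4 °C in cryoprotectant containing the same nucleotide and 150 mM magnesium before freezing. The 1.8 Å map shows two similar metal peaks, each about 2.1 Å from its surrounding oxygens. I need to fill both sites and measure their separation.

What was in site A before the soak? That decides how much work this needs. Had the drop contained concentrated calcium acetate, I would allow for the site still being mostly calcium a day later, however convincing the magnesium at site B looked, and I would start with both ions as alternatives. But the salt was magnesium acetate, and the protein stock supplied only sodium. This crystal went from magnesium into more magnesium and had no calcium to lose.

I can therefore build it in the normal way. I will place one magnesium in each peak, refine with loose distance restraints, and compare each B-factor with those of the coordinating oxygens. The short contacts already argue against sodium, which would sit nearer 2.4 Å. Afterward I will inspect the difference map, lowering an occupancy only if the density calls for it.

Provided those routine checks are clean, I will measure the distance between the metals and report it, with its coordinate uncertainty, as a magnesium-magnesium separation.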